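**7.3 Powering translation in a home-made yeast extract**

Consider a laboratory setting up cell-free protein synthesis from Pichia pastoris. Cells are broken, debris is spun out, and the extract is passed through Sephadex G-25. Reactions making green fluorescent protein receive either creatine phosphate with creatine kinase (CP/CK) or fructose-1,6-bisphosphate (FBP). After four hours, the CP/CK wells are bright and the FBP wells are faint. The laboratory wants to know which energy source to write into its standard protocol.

The choice should wait until both sources have been tried in extract that has never passed through the column. CP/CK brings its own enzyme, whereas FBP requires endogenous glycolysis, which probably loses essential small molecules during gel filtration. In unfiltered Pichia extract the ranking can reverse, with FBP yielding about twice as much as CP/CK. Supplying NAD and phosphate to filtered extract does not appear to achieve this.

First, resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Bead-beat cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Centrifuge at 1,500 g for five minutes and 8,000 g for ten.

Second, and most importantly, desalt only part of the supernatant. Compare both sources in both portions at 20 mM with 35% extract, using one reporter and no-template controls.

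Third, test crude extract with all eight combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, each present or absent, in triplicate. Retain only helpful additions. NAD can reduce yield.

Fourth, optimise FBP together with magnesium, buffer and nucleotides, since it interacts with all three. Include potassium, and fit a central composite design with squared and pairwise interaction terms. Begin near 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Optimise CP/CK separately.

Finally, examine lack of fit and predicted R², and confirm the recipe in independent extracts. This matters because the twofold advantage rests on limited evidence and may shrink against well-tuned CP/CK. Adopt crude extract with FBP if it equals or exceeds the best CP/CK combination. Where an application demands desalted extract, CP/CK remains the default.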